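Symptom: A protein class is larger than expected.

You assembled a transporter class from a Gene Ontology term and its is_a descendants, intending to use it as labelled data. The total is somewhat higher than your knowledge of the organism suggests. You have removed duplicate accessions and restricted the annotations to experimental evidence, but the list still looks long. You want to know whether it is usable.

Possible cause: The hierarchy itself may contain a wrong link. Evidence filters assess only a protein's assignment to a term, so tightening them cannot repair the term's placement. In the 2025-03-16 release, for instance, glutamate-gated ion channels (GO:0004970) descend from amino acid transporters (GO:0015171), although their cargo is inorganic ions.

Diagnosis: Group the proteins by directly annotated term and read each definition. Your substrate must be what crosses the membrane. If it only binds or activates the protein, walk up that term's ancestry until you find the false relationship.

Remedy: Exclude the wrongly attached term and its entire subtree. Rerun the query against direct annotations, since an expanded table may already credit the intruders to the root. A protein stays if another valid annotation qualifies it. Review families and domains afterward to confirm that the intruders have gone and familiar transporters survive.

If every contributing definition fits, leave the terms alone. How often these links are wrong is not established, and they change, so inspect the release you actually use.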